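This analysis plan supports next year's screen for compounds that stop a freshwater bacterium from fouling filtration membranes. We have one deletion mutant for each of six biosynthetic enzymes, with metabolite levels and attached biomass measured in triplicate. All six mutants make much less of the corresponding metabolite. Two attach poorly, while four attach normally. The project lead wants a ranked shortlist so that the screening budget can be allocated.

The four enzymes whose mutants attach normally will remain unranked until their families have been examined. Depletion identifies a supplier of the bulk pool, but a paralog contributing little product may control attachment. In Acinetobacter baumannii, for instance, PPK1B sustains polyphosphate levels while PPK1A supports biofilm.

1. We will search our isolate's genome by protein similarity and list other families making each metabolite.
2. We will disrupt every copy and score attachment even when metabolite levels are normal. If all single mutants attach, we will combine mutations. Strains will share phase variant and passage history.
3. Where an inhibitor is verified against each purified isoform, we will test it and vehicle on all strains at a dose that spares growth. We will fit attachment = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should match the treated parent and fall no further, while remaining above the assay floor.
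4. We will rank individual isoforms after complementation, excluding a family only once every copy is covered.

Findings on this pattern differ between laboratories, so these tests will establish whether it applies here.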